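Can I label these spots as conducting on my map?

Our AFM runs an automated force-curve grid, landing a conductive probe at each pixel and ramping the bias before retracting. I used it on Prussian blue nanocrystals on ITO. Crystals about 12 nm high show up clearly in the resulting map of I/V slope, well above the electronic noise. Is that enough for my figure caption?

Not yet. Each pixel is still a vertical tip–substrate measurement, where leakage can light up insulators as tall as roughly 20 nm. Beating the noise or exceeding tunnelling distance does not exclude it. Experience is mixed, and some instruments go quiet within a few nanometres, so test yours.

Run the same grid, with matching probe and settings, over gold and vaterite particles of assorted sizes on ITO. Plot zero-bias slope against each landing's height above the ITO. Label crystals conducting only at heights where gold still responds strongly and vaterite has fallen silent.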